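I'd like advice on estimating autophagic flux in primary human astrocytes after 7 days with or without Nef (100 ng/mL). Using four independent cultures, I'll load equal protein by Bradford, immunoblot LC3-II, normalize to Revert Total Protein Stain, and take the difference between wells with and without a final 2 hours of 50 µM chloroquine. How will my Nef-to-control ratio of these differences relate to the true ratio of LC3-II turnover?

Because your flux estimate is a difference between two normalized signals, the loading reference enters every term, so it is worth asking whether seven days of Nef or variation among cultures could move the total protein stain.

To distort the ratio, Nef would have to change the staining per microgram loaded. Revert sums signal over a great many proteins, and even a marked rise in an abundant one such as GFAP makes little difference to the whole lane. Two hours of chloroquine will barely alter bulk protein, and any staining difference peculiar to one culture is shared by its Nef and control wells, so it cancels in that culture's ratio. The stain is a sound reference, and it gives you turnover per unit of cell protein.

The subtraction removes the standing pool of LC3-II, leaving what would have been degraded during those two hours. Chloroquine takes some time to act and may not stop degradation completely, so each difference can fall somewhat short of absolute turnover, but a similar proportional shortfall in both arms divides out.

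Your Nef-to-control ratio should therefore approximate the true ratio of LC3-II turnover. For example, if control rises from 1.0 to 3.0 with chloroquine and Nef rises from 2.0 to 3.0, the differences are 2.0 and 1.0. The ratio of 0.5 means that Nef has roughly halved turnover, despite the higher basal LC3-II.

Run all four conditions from each culture on the same blot, within the linear range of detection, and calculate one ratio per culture. Subtraction makes the relative error larger than that of either band, so report the four ratios with their geometric mean and confidence interval. A twofold change will be much easier to resolve than one of 20%.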